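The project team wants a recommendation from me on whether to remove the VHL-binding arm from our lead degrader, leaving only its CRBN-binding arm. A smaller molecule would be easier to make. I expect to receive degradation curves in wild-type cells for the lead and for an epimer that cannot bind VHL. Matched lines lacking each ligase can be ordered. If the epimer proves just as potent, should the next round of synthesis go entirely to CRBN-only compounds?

Most people would lay the two curves together, see no penalty, and cut the arm. That assumes the flipped stereocenter changes nothing except VHL binding. For AB3067, a VHL/CRBN degrader of BRD4, the assumption fails in HEK293 cells. The epimer is more potent than the parent, but without VHL the parent loses tens of times in potency and half its top rate. Our series need not follow suit, but if it does, I would be steering the chemists away from an arm that does much of the work.

My recommendation therefore has to rest on what the lead itself loses when VHL is gone.

First, I'll order the knockouts and treat them and the wild type with the lead, using a threefold series covering 5 pM to 3 µM. I'll track the target over 24 hours.

Second, I'll extract the concentration for half-maximal degradation and the maximal rate in each line. The VHL-knockout concentration divided by the wild-type one tells me how much potency VHL supplies. The CRBN knockout does the same job for the other arm.

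Third, I'll ask for the ligases to be re-expressed in the knockouts if that is practical. I don't want a synthesis campaign decided by an odd clone.

Fourth, I'll include the epimer in the wild-type and VHL-knockout runs. With only CRBN available, matching curves would mean the original comparison is usable. Separate curves would disqualify it. In that event, measuring CRBN binding in intact and lysed cells could give the chemists a clue to the difference, though it wouldn't change which number I use.

If the lead barely suffers without VHL, I'll recommend making the smaller compounds. If it becomes much weaker or slower, I'll tell the team that the arm earns its place and recommend keeping it, however good the epimer looks.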